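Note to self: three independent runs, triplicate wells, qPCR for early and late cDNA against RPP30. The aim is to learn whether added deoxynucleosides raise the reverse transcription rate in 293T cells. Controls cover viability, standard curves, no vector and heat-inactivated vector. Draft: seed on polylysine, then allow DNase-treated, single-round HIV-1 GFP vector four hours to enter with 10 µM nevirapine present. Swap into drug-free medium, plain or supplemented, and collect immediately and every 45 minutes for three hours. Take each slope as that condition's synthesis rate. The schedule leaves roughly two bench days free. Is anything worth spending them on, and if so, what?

DNase and the heat-inactivated control address plasmid carryover, while RPP30 and viability cover cell recovery and toxicity. Polylysine can retain vector on the plastic and allow some late entry, but should do so equally in both arms.

What does nevirapine do besides synchronize the start? It keeps inhibiting until it is gone. Binding is reversible, but 10 µM is roughly a hundred times a typical half-inhibitory concentration. A swap leaving just 2% of the old medium leaves 200 nM, before counting drug emerging from cells. The three-hour slope could therefore reflect residual inhibition and recovery as much as nucleotide supply.

Would that cancel between arms? Not necessarily. If escape from drug limits synthesis, extra nucleotides may have little visible effect, and neither slope would be the uninhibited rate. None of the listed controls would show this, and three runs would simply repeat it.

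Do the deoxynucleosides act immediately? They need uptake and phosphorylation, so adding them at the swap makes the pools rise just as inhibition fades. Supplying them during the last hour or two of the block would separate those events, while limiting the cell cycle disturbance of longer exposure.

The spare days are worth spending on a washout pilot. Bind vector in the cold and rinse, then compare the drafted swap with several warm washes after the four-hour block, alongside never-inhibited wells timed from warming. Polylysine should help the cells withstand washing. Follow early and late products for about six hours. The untreated wells still need time for entry, so compare the rising portions of the curves rather than their onset.

If the simple swap gives a prompt rise comparable to untreated wells, keep it. If only repeated washing does, adopt that and fit the linear interval. If both remain slow, drop nevirapine and synchronize by cold binding. Then do the three runs with the supplemented cells preloaded before synthesis begins.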